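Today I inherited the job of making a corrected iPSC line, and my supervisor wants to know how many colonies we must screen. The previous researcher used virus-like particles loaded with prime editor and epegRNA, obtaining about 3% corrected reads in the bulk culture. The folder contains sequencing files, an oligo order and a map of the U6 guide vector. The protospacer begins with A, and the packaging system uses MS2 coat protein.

I could turn 3% into a colony count now, but that assumes the guide is worth keeping. An A-start protospacer often gets a G tacked on for U6. In particles, that 21st base can make editing some three to five times lower. The epegRNA already binds Cas9 relatively weakly, the overhang probably worsens loading, and the iPSCs cannot replace what decays. Recloning might save weeks of picking.

1. I will read the oligo order against the map to establish where the transcript begins.
2. If it is extended, I will return to the native 20 bases next to the PAM. I will also build G plus bases 2–20, and make sure that software, overhangs and vector add nothing to either.
3. I will keep one MS2 hairpin in scaffold stem-loop 2, since more can hurt. If silent changes are acceptable in this line, I will add them near the edit to evade mismatch repair. These features must be identical across my spacer variants.
4. I will produce and concentrate both short versions and the long one side by side, then treat replicate wells across matched particle doses.
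5. Around day three I will sequence, divide correctly edited reads lacking indels by total aligned reads, and choose from doses below saturation. Only a few targets support this design rule, so I cannot promise a gain or predict which short spacer will win.
6. If editing stays low, I will transfect guide plasmid or editor plasmid into separate test wells a day before adding particles. Rescue by guide alone would point to guide shortage. I can check loading by RT-qPCR spanning the spacer and 3′ extension, normalized to capsid ELISA particle counts.

Then I will estimate the fraction f of colonies with the required genotype using the best preparation, allowing for zygosity. For a 95% chance of at least one, I need ln(0.05)/ln(1 − f) colonies, rounded up.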